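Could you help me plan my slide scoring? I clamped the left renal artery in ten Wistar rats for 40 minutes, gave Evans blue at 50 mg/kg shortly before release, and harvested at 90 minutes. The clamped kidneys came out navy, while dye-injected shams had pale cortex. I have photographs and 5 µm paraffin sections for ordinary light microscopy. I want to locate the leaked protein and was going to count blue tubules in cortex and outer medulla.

Make albumin immunohistochemistry your readout. Even navy kidneys can yield colorless tubules in thin sections, with or without counterstain, so your count could miss widespread leakage.

For each zone, report the percentage of tubules with albumin in the lumen or throughout the cytoplasm, ignoring vessels and small reabsorption droplets. Keep your photographs as evidence of overall leak.

Leave the next section unstained. Its blue red cells show where blood entered after unclamping. It also lets you check whether albumin-positive tubules lack blue, which is worthwhile because the evidence for that remains sparse.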